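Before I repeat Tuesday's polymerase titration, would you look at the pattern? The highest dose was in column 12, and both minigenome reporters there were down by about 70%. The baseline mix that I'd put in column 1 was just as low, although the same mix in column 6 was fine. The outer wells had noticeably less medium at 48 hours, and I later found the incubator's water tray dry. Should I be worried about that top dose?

Not on this evidence. Your baseline mix fell just as far in column 1 while reading normally in column 6, so position alone can account for the drop. With a dry water tray and visibly less medium, evaporation from the outer wells is much the likeliest cause. The top dose is still untested, though, since a real inhibition could be hiding under the edge effect.

For the repeat, I'd keep the same doses and change the setup:

1. Refill the tray with sterile water and let the humidity recover overnight. Keep the plate towards the back, away from the door.
2. Use only the inner 60 wells, and fill the perimeter with 200 µl of sterile PBS.
3. Scatter the replicates of each dose across the plate, with baseline wells on both sides and in the middle. Include a control lacking one polymerase subunit, and keep total DNA constant.
4. Leave the freshly seeded plate at room temperature for 20 to 30 minutes so the cells settle evenly.

Check volumes and cell appearance before harvesting, and treat Tuesday's rows A and H as suspect too. If the top dose is still low in interior wells while the baselines agree, the effect is real, and I'd then look at toxicity or too little NP for that much polymerase.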